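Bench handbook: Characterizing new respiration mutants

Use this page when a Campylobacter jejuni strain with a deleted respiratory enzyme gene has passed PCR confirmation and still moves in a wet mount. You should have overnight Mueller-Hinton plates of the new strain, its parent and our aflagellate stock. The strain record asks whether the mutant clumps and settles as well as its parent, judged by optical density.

1. Suspend each strain to OD600 1.0 in 5 mL of Mueller-Hinton broth with 0.002% Tween-20. This choice matters most, because buffered saline and plain broth can hide partial flagellar defects.
2. Read the top 1 mL immediately to establish a baseline.
3. Stand the tubes at room temperature and resample at 24 hours, since differences can fade by 48.
4. Compare strains using 100 × (baseline OD − later OD) / baseline OD, which corrects for starting density.
5. Pilot saline and plain broth in parallel, because this recipe has had little testing across mutants.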